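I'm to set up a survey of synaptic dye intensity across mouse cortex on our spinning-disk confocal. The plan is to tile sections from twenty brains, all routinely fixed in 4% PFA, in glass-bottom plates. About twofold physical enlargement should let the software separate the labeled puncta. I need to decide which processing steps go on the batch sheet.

I would ordinarily list protease or hot SDS, but there is a recipe that doubles mouse brain without either and leaves no visible cracks. Changing microscopes doesn't change that chemistry. Its single-synapse measurements rely on Airyscan, though, so I must confirm that our disk resolves the puncta.

My sheet will start with an hour in 0.033 mg/ml acryloyl-X in PBS. Then come 30 minutes of shaking on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. I'll polymerize in chambers for an hour at 37°C, trim, do three hour-long pure water washes and mount flat.

I won't borrow anyone's monomer stock. Results vary among labs, and another formulation typically cracks or deforms unsoftened brain in water. One spare goes first, tiled before and after. If it's damaged, I'll hold the batch and review recipe, fixation and thickness. If it's intact, with evenly doubled landmark distances and distinct, measurable puncta, all twenty brains go through unsoftened.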